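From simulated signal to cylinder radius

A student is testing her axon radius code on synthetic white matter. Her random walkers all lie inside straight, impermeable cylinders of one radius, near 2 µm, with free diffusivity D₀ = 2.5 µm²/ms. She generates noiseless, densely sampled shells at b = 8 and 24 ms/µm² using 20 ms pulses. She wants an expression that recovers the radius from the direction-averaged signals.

Consider a gradient of amplitude G and duration δ at angle θ to a cylinder. For long pulses, the normalized signal is

S = exp(−bD₀cos²θ)·exp(−κr⁴sin²θ),

where κ = 7γ²G²δ/(48D₀) and γ is the gyromagnetic ratio. This applies because r²/D₀ is about 1.6 ms, well below δ.

At high b, only nearly perpendicular directions contribute. Integrating over the sphere gives the spherical mean:

SM ≈ √(π/(4bD₀))·exp(−κr⁴).

Defining y = √b·SM and dividing one shell by the other removes the prefactor:

r⁴ = ln(y₁/y₂)/(κ₂ − κ₁).

That division assumes one compartment. In tissue, glial processes may add signal and inflate the answer. One then checks it against a radius from the spherical variance, which cancels somas but retains some process signal.

Here every walker is inside a cylinder, so the assumption holds by construction and there is no additional compartment to detect. She should use the spherical-mean expression directly and compare it with her input radius, allowing for small errors from the long-pulse and high-b approximations.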